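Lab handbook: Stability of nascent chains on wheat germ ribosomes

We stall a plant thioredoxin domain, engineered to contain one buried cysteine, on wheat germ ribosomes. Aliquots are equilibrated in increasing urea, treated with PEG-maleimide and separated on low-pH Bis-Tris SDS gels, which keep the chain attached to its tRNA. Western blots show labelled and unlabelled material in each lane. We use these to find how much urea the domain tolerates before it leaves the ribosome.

The usual approach is to copy one quantification box across the blot, assuming SDS makes all lanes equivalent. That can miss signal, because peptidyl-tRNA may run faster after incubation at intermediate urea concentrations.

1. Run a urea series without PEG-maleimide first, so that labelling cannot confuse the band positions.
2. After incubation, digest part of each sample with RNase A and load it alongside. A level row at the free-chain position shows that any dip depends on the tRNA and should not be read as cleavage or unfolding.
3. If that row is uneven, check for incomplete digestion, proteolysis or gel distortion, since these need separate remedies.
4. Place boxes individually in every lane. Moving bands remain measurable while they are resolved.
5. Calculate labelled/(labelled + unlabelled) within the blot's linear range, because intensity is what reports cysteine exposure.
6. Fit only below about 3 M urea unless you have verified ribosome integrity higher up, since ribosomes dissociate.

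The shift is known from one protein system, so use steps 1 and 2 to establish its extent in wheat germ samples.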